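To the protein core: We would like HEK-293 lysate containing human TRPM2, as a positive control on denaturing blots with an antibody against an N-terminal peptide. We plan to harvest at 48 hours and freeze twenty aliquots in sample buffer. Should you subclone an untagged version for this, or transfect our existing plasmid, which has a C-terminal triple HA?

Reply: Substituting a tagged protein for the original calls for care, because an addition near a moving part can impair it despite good expression. This tag does so. Human TRPM2 carrying it reaches the membrane but barely responds to H2O2 and gives much smaller ADP-ribose currents. For functional work, we would put a stop directly after the first HA, which recovers most activity.

That defect can mislead only when the answer depends on the channel opening. Yours will be unfolded in detergent, with the antibody's target intact at the opposite end. The few extra kilodaltons will hardly shift so large a protein. Send the existing plasmid, and we will use it unchanged.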